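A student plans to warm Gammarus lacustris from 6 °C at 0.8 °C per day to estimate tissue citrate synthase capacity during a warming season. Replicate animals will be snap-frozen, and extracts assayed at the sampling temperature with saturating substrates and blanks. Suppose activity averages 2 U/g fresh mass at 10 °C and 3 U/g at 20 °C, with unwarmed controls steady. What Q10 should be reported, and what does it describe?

Q10 is the ratio of two rates raised to the power 10/(T2 − T1). The interval here is exactly 10 °C, so it is simply 3/2.

Because the assay temperature rose with the holding temperature, could the enzyme be faltering in the warmer cuvette? That would matter when interpreting a plateau or peak, but activity here rises by half, an ordinary increase for this enzyme, and 20 °C is mild for citrate synthase over a few minutes of assay. Matching the temperatures also suits the aim, which is to estimate the capacity available at the temperature the animal is experiencing. The steady controls argue against drift from captivity during the 12.5 days between samples.

The student should report a Q10 of 1.5 between 10 and 20 °C. It describes the rise in maximal citrate synthase capacity per gram of fresh tissue during gradual warming, combining the direct effect of temperature on catalysis with any acclimation over that period.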